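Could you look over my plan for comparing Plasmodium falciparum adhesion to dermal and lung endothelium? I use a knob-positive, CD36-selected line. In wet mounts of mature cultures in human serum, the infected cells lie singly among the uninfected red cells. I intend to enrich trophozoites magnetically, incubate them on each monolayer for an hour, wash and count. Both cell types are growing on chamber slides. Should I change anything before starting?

Your mature infected cells lie singly in wet mounts, which tells me that the line is not rosetting and your plan is suitable. Trouble arises when infected cells gather uninfected partners, which probably screen them from the endothelium, and then stick to one another after purification. Such lines may benefit from overnight coculture begun with unpurified rings, followed by a gravity wash, although reports are inconsistent and anyone trying it should verify it against a trophozoite start. Your culture gives no reason to take that route.

Go ahead as follows.

1. Bring both endothelial types to similar confluence, above 70%.
2. Divide one trophozoite preparation among replicate wells, and run known binding and nonbinding lines alongside it.
3. Incubate for one hour at 37°C and apply your normal wash identically throughout.
4. Fix, stain with Giemsa and score ten or more predetermined fields per well.
5. Divide the summed parasite count by the summed field area in mm².

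Repeat on separate days, and compare dermal with lung binding within each run.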